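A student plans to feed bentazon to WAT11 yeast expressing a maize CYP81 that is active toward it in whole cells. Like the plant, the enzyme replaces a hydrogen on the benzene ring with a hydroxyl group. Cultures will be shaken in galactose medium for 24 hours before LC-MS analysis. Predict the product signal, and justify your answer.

Prolonged contact with living cells raises the question of whether the first product will survive until sampling. It may be replaced by something further along a pathway, as when pinoxaden's benzylic alcohol gives way to the carboxylic acid in day-long yeast cultures.

That route requires a primary alcohol, whose carbon carries the two hydrogens lost on the way to aldehyde and acid. Hydroxylating bentazon's ring produces a phenol. Its hydroxyl-bearing carbon has no hydrogen, so the route is closed.

The student should therefore expect hydroxybentazon, 15.995 Da above the parent, and should look for it in the 24-hour medium as planned, with the ordinary empty-vector comparison.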